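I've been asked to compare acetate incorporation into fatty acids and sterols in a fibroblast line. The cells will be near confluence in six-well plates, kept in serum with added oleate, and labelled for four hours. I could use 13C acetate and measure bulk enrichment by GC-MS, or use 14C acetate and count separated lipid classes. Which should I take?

The first option gives one proportion for molecules with very different histories. Whenever a small group is pooled with a large one, its behaviour gets pulled toward the majority's. I remember the fracture calculator that treats all previous breaks as a single "yes", and so underrates people who have had several.

My majority will be fatty acids made earlier or absorbed from the medium. Four hours' production might disappear among them, and I'd wrongly assign nearly all the acetate to sterols. For fibroblasts that is only a suspicion, since the oleate could also truly suppress synthesis.

Serum-grown procyclic trypanosomes show the danger, though. They send similar amounts of acetate into both classes, yet overnight 13C leaves fatty acids at background, probably because that pool is five to ten times larger. Radiolabel detects the synthesis readily, having almost no natural background to overcome.

I'll take [1-14C]acetate, transesterify the extract and run thin-layer plates. Dividing each band's dpm by the medium's dpm per nmol of acetate, then by time and cell number, should distinguish low synthesis from hidden synthesis.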